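Caco-2 cells release a mature-sized piece of the protein GDF15 even after its usual cutting site has been mutated. The mutation restricts processing in other colorectal lines, but these cells possibly cut at a second site. Calling the mutant uncleavable can credit the precursor with the mature protein's effects.

Similarly, E. coli lacking an enzyme that supplies a surface sugar should resist colicin N, an antibacterial protein that needs the sugar. Yet they leak potassium almost normally, possibly because enough receptor survives. In both cases, an outcome presumed to be blocked still occurs.

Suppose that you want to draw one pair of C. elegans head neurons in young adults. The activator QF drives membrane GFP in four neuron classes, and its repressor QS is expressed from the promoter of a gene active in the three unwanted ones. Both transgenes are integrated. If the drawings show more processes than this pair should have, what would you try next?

Here too, the zero comes from the design and has not been measured.

| Case | Intended block | Possible remainder | Wrong conclusion |
|---|---|---|---|
| GDF15 | Mutated site | Mature protein | The precursor acts alone |
| Colicin | Deleted supplier | Receptor | The sugar is dispensable |
| Worm | QS | Active QF | The pair has extra processes |

In worms this remains a suspicion, but the equivalent fly repressor, GAL80, can fail in entire groups expressing the gene whose promoter drives it. With Clk206-GAL4 and cry-GAL80, s-LNv and DN1a clock neurons stay labelled beside the intended DN2s, probably because the protein balance varies among cells. DN2 fibres must therefore be found by exclusion.

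Treat your worms likewise. Keep all four classes as candidates, identify every fluorescent soma by position and an independent marker, and remove only classes seen to be dark. Subtract the survivors' known processes, leaving inseparable bundles unassigned. Finally, check the remaining processes and their endpoints with a narrower driver.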